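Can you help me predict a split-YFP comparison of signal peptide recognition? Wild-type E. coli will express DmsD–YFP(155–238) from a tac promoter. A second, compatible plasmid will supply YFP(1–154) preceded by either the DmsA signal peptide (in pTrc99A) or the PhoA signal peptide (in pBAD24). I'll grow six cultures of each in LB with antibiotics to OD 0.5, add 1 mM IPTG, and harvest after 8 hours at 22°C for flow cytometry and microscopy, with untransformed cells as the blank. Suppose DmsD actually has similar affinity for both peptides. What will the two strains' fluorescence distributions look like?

Let's start with what makes a cell glow: both YFP fragments must be made, meet in one compartment and mature. Affinity matters only once both are present, so we trace each promoter. IPTG induces tac, giving us the DmsD fusion, and trc in pTrc99A, giving us the DmsA fusion. But pBAD24 uses the arabinose promoter, and we have added no arabinose. Its leak in LB is small, so the PhoA strain will contain very little YFP(1–154).

Could leak or spontaneous fragment assembly close the gap? Complementation is essentially irreversible and accumulates signal, but it cannot make more YFP than there is limiting fragment. We would need uninduced pBAD to approach induced trc, when it probably falls short by roughly a hundredfold or more.

We should also ask where the fragment goes. PhoA's peptide directs efficient Sec export, which could remove the fusion from cytoplasmic DmsD. That is secondary while hardly any is made, but it could matter greatly once we induce it.

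So we expect the DmsA population to shift clearly above the blank, with visibly fluorescent cells, while the PhoA population overlaps the blank or sits just above it. That will look like specificity despite equal affinities, and we would see much the same if DmsD did not bind PhoA at all. To compare recognition, we should put both peptide fusions in pTrc99A, confirm similar cytoplasmic precursor levels by fractionation and immunoblot, and include a nonbinding pair to measure spontaneous assembly.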